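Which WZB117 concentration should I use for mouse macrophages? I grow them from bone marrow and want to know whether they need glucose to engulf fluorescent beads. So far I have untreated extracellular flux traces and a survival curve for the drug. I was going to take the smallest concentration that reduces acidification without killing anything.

That rule could select a dose that also impairs respiration, making bead uptake look more glucose-dependent than it is. In activated human CD4+ T cells, oxygen use can fall at 1 µM WZB117, roughly a hundredth of what shuts down glycolysis. Reports are mixed and macrophages may differ, so measure both responses yourself.

Take baselines in medium containing glutamine but no glucose. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM, and watch for 25 minutes. Falling oxygen consumption here cannot be blamed on glucose import. Then inject glucose to 1 g/L, and confirm glycolytic acidification with 4.5 g/L 2-deoxyglucose.

Glycolytic inhibition is one minus the treated acidification rise over the vehicle rise. Retained respiration is the last glucose-free oxygen consumption rate over baseline, normalized to vehicle.

You need strong inhibition with normal respiration and survival, including under your bead assay conditions. There may be no such concentration. If so, score engulfment after removing and restoring glucose.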